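A flow cytometrist would naturally assume that albumin cannot affect a protein that doesn't bind it. Yet at blood-like concentrations, it can increase the signal from cell-displayed proteins capturing their target, possibly through crowding. Their affinity seems to have improved.

A plant microscopist might likewise expect one wash buffer to serve every antibody. But high salt leaves some cell-wall antibodies staining weakly, probably because it loosens their grip, and a sound detection reagent may be blamed.

Both have overlooked something because it is everywhere, although that abundance is what lets it interfere.

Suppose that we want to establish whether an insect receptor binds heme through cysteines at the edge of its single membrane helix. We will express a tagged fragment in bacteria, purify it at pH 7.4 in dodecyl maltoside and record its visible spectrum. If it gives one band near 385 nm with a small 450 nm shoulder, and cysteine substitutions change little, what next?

The cases match in pattern, though not necessarily in mechanism.

| Case | Unquestioned ingredient | Tempting conclusion |
|---|---|---|
| Cytometry | Albumin | Binding is tighter |
| Staining | Salt | Detection has failed |
| Heme spectrum | Detergent | These cysteines don't matter |

Albumin raises a signal and salt lowers one, so analogy gives no direction. That comes from a transferrin receptor fragment, which has two cysteine ligands in Triton X-100 but resembles its own cysteine mutants in dodecyl maltoside. Some other fragments are unaffected, so ligand loss in the insect protein is a possibility to test. The shoulder could be the remnant of a two-cysteine site.

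Before mutating more residues, compare detergents on one batch of membranes. Use 1% fresh Triton for solubilization and 0.1% for purification, beside the original recipe. If detergent is responsible and Triton spares the site, distinct bands should appear near 370 and 450 nm. In that event, repeat the mutants in Triton and confirm thiolate ligation by electron paramagnetic resonance.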